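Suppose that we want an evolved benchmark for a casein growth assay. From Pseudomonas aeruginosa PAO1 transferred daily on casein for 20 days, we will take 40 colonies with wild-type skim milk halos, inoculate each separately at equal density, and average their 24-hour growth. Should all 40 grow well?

Selection here rests on starting a process, while the prediction concerns completing it. Wherever later stages can fail independently, such predictions run high. In Hydra, gadolinium produces extra fluid-engulfing cups without detectably more filled vesicles, possibly because the cups stall.

The halo shows initial cleavage by the protease LasB, but growth also requires a secreted aminopeptidase. Some isolates may therefore grow poorly, dragging down a supposed cooperator average.

The likely culprits are rpoS mutants, which clear milk normally, cheat on the aminopeptidase and can reach one cell in four. Screen all 40 on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source, beside wild-type and rpoS controls. Set apart those with marginal or no growth after 24 hours at 37°C. Before fixing the benchmark, verify members of both groups on casein, alone and at 1:99 against a cooperator.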